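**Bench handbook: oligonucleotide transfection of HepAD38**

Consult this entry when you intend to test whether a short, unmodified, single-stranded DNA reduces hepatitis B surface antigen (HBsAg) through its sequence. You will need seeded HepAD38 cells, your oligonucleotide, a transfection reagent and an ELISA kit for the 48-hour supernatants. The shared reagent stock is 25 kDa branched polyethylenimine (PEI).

1. Choose X-tremeGENE 9 or One-step DNA Transfecter. Branched PEI carrying even non-targeting 30–40-mers costs these cultures about half their HBsAg signal, whereas those reagents do not.
2. Include a non-targeting oligonucleotide matched for length, strandedness, chemistry, dose and reagent ratio, so that only sequence differs.
3. If you must use PEI, try that matched complex as your baseline first. Compare it with PEI alone to see the untargeted drop.
4. Never score PEI complexes against PEI alone, naked DNA or PEI with plasmid. These leave HBsAg unchanged and inflate knockdown, so score against the control from step 2.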